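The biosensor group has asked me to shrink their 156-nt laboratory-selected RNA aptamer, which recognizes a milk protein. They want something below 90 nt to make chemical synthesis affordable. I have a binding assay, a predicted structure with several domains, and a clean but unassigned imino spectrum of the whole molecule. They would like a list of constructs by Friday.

I can promise only a first round, because the spectra must pick the final ends. Simply ordering the predicted binding domain could leave a stray strand that mispairs, or omit one essential terminal base.

So I'll list transcripts losing 10, 20, 30 and 40 nt from each side, then reuse those primers for lopsided versions. If a 116-mer misfolds, the smaller ones still get made, since further cutting can bring the fold back.

With buffer and temperature matched to the parent, I'll look for new imino peaks and absent core peaks. My working definition of core is any parent signal that survives in a shorter piece.

Round two will fill in between neighbours that differ, especially where extra peaks give way to missing ones. I'll lengthen the shorter by single nucleotides at one end, then try trimming the other. Such fine sensitivity isn't established for RNAs generally, but skipping lengths would hide it.

The smallest clean candidate gets a NOESY comparison and the binding assay in sensor buffer, because similar iminos don't guarantee function.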